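Anyone detecting a protein's contacts with ribosomes would naturally assume that stalling the ribosomes harder preserves more contacts. Yet strong, prolonged drug treatment can reduce the signal, probably because the cells react by halting the initiation of translation. In general, a step meant only to ready cells for measurement can change the state being measured.

Exercise.

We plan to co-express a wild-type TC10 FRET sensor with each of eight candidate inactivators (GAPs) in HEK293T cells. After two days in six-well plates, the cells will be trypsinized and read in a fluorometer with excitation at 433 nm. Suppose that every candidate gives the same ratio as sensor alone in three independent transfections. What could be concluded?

Solution. Trypsinization, like the stalling drug, is a preparatory step applied to cells that can still respond, and TC10 activity, like the ribosome contacts, can change before it is recorded. The analogy doesn't give the direction, but for this sensor it is known: trypsinization alone takes it from nearly fully active to baseline. Real GAPs would therefore look inert, and none of the eight could be excluded.

Repeat the screen on attached monolayers in a bottom-reading plate reader, including active and inactive mutant sensors and p50RhoGAP. With R as blank-subtracted emission at 527 nm divided by that at 475 nm, calculate (R − R_inactive)/(R_active − R_inactive) for sensor alone. Interpret negatives only when this is near one and p50RhoGAP lowers it. Save the low baseline of detached cells for finding activators (GEFs).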